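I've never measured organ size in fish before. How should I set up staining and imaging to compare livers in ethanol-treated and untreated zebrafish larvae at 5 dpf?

I'd use whole-mount Cy3-streptavidin, which labels the biotin-rich liver, and measure its area from the left side.

1. Collect about 20 larvae per group from each of three clutches. A common exposure is 2% ethanol from 96 to 120 hpf, in sealed dishes.
2. Fix in 4% paraformaldehyde overnight at 4°C, then wash in PBS with 0.1% Tween (PBST).
3. Dehydrate into methanol and rehydrate, processing groups together so shrinkage matches.
4. Bleach in 3% hydrogen peroxide with 0.5% KOH until pigment fades, then wash.
5. Block for an hour in PBST with 10% serum, and stain overnight at 4°C in the dark, starting at 1:500.
6. Wash thoroughly, clear in 80% glycerol, and photograph left side up on a fluorescence stereoscope at fixed settings. Superimpose the eyes, since tilt changes apparent area.
7. Outline livers blind in Fiji, excluding gut and yolk, which also stain. Compare groups with clutch as a blocking factor.

Measure body length too, because ethanol can stunt growth, and practice on spare larvae first.

If you can get a fabp10a fluorescent reporter line, live imaging is easier and avoids shrinkage. Confocal volumes are better if liver shape changes, and Oil Red O on siblings kept out of methanol will show whether fat accompanies any enlargement.

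Disturbed hepatocytes can lose streptavidin staining, making the liver look falsely small, though ethanol may not do this. If only treated livers are faint or patchy, stain treated fabp10a:EGFP larvae without bleaching and compare the two outlines. If they disagree, measure both groups by EGFP.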